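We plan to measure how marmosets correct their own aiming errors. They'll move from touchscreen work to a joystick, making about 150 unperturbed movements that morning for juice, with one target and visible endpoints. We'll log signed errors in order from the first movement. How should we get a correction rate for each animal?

Your log will probably span two different processes, and a combined estimate can bury the one you want. In trypanosome parasites, newly labelled fatty acids go undetected in the total, probably because a large, partly scavenged pool dilutes them.

Your unwanted contribution is learning the joystick. In people, large early errors of one sign pull the fitted rate down. I suspect that marmosets would likewise look like weak correctors.

Use only each animal's steady state. Starting with its last ten trials, expand backward one at a time, and retain the window whose robust mean error has the narrowest 95% confidence interval. Within it, robustly regress error change on error, with an intercept, and negate the slope. Plot the window too, since this rule returns one even if the animal never settles. Errors should be flat near zero, and starting slightly later should give a similar rate.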